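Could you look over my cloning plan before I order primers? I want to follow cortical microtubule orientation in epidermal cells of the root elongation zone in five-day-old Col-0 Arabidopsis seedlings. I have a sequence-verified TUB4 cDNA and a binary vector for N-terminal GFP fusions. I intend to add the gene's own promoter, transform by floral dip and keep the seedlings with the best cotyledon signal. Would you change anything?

The pictures you want are formed by GFP-tubulin that has assembled into microtubules, seen against whatever remains free in the cytosol. With wild-type GFP-TUB4, that balance depends on the organ. Your cotyledons would probably show clear arrays while the roots showed a diffuse glow. Extra transformants are unlikely to solve this, and driving the fusion from 35S reduces growth and survival.

The essential change is to mutate threonine 166 to alanine, which gives strong incorporation in roots. The destabilizing kinase NEK6 phosphorylates this residue in vitro, so escape from phosphorylation is the likely reason, though it is unproven in plants. I would proceed as follows.

1. Order mutagenic primers for T166A and verify the product by sequencing. Number from the first methionine of TUB4, ignoring GFP.
2. Clone the full-length mutant cDNA behind GFP in your existing vector. You need neither introns nor a special linker.
3. Drive it with roughly 1.5 kb from upstream of the TUB4 start codon. Build your original design too, as a comparison.
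4. Choose among about ten independent lines by imaging the elongation-zone epidermis itself. Keep those with distinct filaments and little background.
5. Draw a line across each cell and calculate density as filament crossings divided by line length.
6. Confirm that GFP peaks coincide with an independent microtubule label. Antibody staining will also tell you whether a hazy cell has unlabelled microtubules or really lacks them.
7. Grow your candidates beside untransformed Col-0 and compare root elongation, skewing and cell-file twisting. Such lines reportedly grow normally, but that is a qualitative observation, and some markers cause helical growth.

If you later want catastrophe or shrinkage rates, first compare against another marker, because normal dynamics have not been established. Questions about NEK6 or tubulin phosphorylation will also need a second reporter, since this one lacks a candidate regulatory site.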